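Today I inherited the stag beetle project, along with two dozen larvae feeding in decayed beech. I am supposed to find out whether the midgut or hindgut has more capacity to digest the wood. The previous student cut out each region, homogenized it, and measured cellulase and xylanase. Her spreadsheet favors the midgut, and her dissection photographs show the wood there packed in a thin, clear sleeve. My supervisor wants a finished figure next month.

That sleeve is the peritrophic membrane, and it keeps wood off the epithelium. Her homogenates therefore include enzymes that probably never meet a particle. If most midgut activity stays with the tissue while hindgut activity is luminal, the winner could change. I cannot normalize that away, so I need new dissections.

I will weigh the larvae, slit each region and the sleeve in cold buffer at luminal pH, and rinse without scraping. Fluid and all wood go in one tube and wall in another, before any sonication. After spinning, I will assay both the supernatant and a mild detergent extract of the washed pellet, since enzymes cling to wood.

Each blank-corrected rate gets multiplied by extract volume over assayed volume and divided by body mass. I will sum extracts, combine hindgut compartments, and compare luminal totals within replicates, plotting walls separately. Intact segments from spare larvae will check recovery.

Support for such reversals is slim, so I must measure our own luminal shares. If they match across regions, her ranking stands.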